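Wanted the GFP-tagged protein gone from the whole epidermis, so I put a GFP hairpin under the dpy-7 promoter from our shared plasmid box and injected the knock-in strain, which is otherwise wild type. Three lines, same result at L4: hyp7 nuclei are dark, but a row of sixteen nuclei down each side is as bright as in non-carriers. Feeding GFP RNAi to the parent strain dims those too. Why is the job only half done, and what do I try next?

The bright rows are the seam cells, sixteen per side, and your dpy-7 promoter most likely makes too little hairpin there. It drives strongly in hyp7, but the seam stays separate from that syncytium, and a hypodermal hairpin can leave it bright even with systemic RNAi intact. Your feeding result shows that seam cells can respond, while three matching lines argue against a bad array.

1. Put the same hairpin under a seam promoter, such as the SCM element or the first intron of srf-3 with a minimal pes-10 promoter, and co-inject it with the dpy-7 construct at about 20 ng/µl each. Propagate the hairpin plasmids in a recombination-deficient strain and check them by digest.
2. Alongside, sequence the shared plasmid and test its promoter fragment driving mCherry. Native dpy-7 is weakly active in dividing seam cells, whereas the dpy-7syn1 variant, with two altered GATA sites, is hypodermis-only. Red hyp7 with dark or faint seam supports the explanation. If the seam is strongly red too, suspect insufficient dose or persistent protein, and try more hairpin.
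3. If the seam still glows, express an anti-GFP nanobody fused to ZIF-1 from both promoters to remove the protein directly.

For a quick answer meanwhile, feed GFP RNAi to your carriers, accepting knockdown in other tissues. How far hairpin silencing spreads in a wild-type background varies between labs and promoters, so check other expressing tissues before claiming specificity.

Compare both cell types with non-carrier siblings at identical exposures in several lines. Keep the present lines too, as they give you a useful comparison with the seam spared.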